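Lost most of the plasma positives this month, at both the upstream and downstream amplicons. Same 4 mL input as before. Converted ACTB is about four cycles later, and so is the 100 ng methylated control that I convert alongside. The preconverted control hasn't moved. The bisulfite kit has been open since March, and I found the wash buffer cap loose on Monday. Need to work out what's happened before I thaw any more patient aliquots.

My best bet is that ethanol has evaporated from the wash buffer, so DNA is washing off during bisulfite cleanup. The 100 ng control shifted too, which points away from plasma extraction, and the steady preconverted control clears the PCR. Four cycles means roughly 16-fold less template, enough to lose most plasma positives.

Aged bisulfite reagent comes second, since poor conversion would also delay converted ACTB. Old desulfonation buffer is third.

I'll convert 100 ng of control in duplicate three ways, then run them with the preconverted control on one plate:

- The old kit as it stands should reproduce the delay.
- The old kit with fresh wash buffer, made with newly opened ethanol, will recover if the wash is responsible.
- A completely new kit will be the only one to recover if another component has failed.

If all three stay late, I'll check the cycler's conversion program and try a fresh control aliquot. Topping up the old wash would be guesswork, so it gets discarded afterward.

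Patient aliquots stay frozen until the control is within about a cycle of its old Ct and pooled plasma with a low methylated spike reads positive. This month's affected negatives are invalid and need repeating. From now on, I'll mark the liquid level on the wash bottle and chart the control Ct for every batch.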